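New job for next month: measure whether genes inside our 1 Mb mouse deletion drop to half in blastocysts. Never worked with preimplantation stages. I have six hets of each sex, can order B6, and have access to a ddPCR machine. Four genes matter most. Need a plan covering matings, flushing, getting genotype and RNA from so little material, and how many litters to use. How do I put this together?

Mate your het males to about 15 B6 females, aged 8 to 12 weeks, giving wild-type littermates without maternal effects. Aim for 15 to 20 embryos per genotype, roughly six to eight litters. Superovulate if plugs are scarce.

Flush uterine horns with M2 at E3.5 (plug day is E0.5), practicing on spare B6 first. Wash, photograph for staging and freeze blastocysts singly in bead lysis buffer.

Capture mRNA on oligo-dT beads, then clean up the supernatant DNA for deletion-junction PCR with a control amplicon. Reverse transcribe all the mRNA and run multiplexed, intron-spanning ddPCR for your four genes and two references outside the deletion, comparing within litters.

Pilot on wild-type blastocysts now. If a target gives under about 100 copies per well, pool genotyped cDNAs and add litters.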